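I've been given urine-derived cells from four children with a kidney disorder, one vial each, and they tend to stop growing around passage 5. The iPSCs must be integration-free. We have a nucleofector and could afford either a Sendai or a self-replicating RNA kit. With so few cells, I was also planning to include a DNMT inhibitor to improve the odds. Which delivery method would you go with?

I'd go with Sendai. It works well on urine cells, needs few of them and takes one gentle exposure. Self-replicating RNA requires transfection, B18R and puromycin selection, which is a lot for short-lived cultures.

Skip the DNMT inhibitor, which can be toxic to dividing cells and could cost you every colony. The G9a/DNMT1 inhibitor CM272 can abolish Sendai reprogramming of fibroblasts, probably through interferon responses that block vector replication. Other inhibitors, urine cells or self-replicating RNA may behave differently, but don't risk your only vials.

Transduce at the first healthy passage after thawing, using 30,000 to 50,000 cells at MOIs of 5:5:3 for CytoTune 2.0, and freeze any spare cells. Keep them in their usual medium, replate onto Matrigel around day 7 and switch to E8 the next day. Pick six clones per child and check Sendai clearance around passage 10.

Episomal nucleofection is the fallback for a culture that expands well, and the place to pilot CM272 after transfection, though those clones need screening for integration.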